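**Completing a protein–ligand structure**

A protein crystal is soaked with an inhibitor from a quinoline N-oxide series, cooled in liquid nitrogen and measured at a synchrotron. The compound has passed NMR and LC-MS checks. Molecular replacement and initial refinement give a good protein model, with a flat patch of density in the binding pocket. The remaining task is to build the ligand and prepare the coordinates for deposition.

Diffraction data accumulate while a crystal absorbs X-rays, so they describe the irradiated ligand. Stock analysis describes only the starting material. A quinoline N-oxide's oxygen can migrate to carbon, most likely giving the 2-quinolone, and the wrong isomer may still refine tidily. Evidence is sparse: the frequency is unknown and radiation is only the inferred cause.

Locate the oxygen before fixing the connectivity. Calculate a difference map with no ligand or waters in the pocket, using a simulated-annealing omit map if the ligand was already built. Orient the ring by its shape and substituents, exclude a flipped pose, and see which atom carries the oxygen density.

After N-oxide refinement, a negative oxygen peak alone suggests loss. An accompanying positive peak 1.2–1.4 Å from a neighboring carbon suggests migration. In that case, refine both isomers identically with separate restraints, comparing local difference peaks, oxygen B-factors relative to the ring, and hydrogen-bond partners. R-free cannot decide.

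Deposit whichever species the density supports, reporting both what was added and what was modeled. If the map is ambiguous, retain the N-oxide and state the uncertainty.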